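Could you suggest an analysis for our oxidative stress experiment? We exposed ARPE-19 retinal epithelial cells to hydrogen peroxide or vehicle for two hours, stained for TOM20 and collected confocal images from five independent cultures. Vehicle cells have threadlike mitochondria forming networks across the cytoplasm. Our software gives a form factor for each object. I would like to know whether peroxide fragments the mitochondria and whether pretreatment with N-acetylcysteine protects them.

The standard approach reads falling form factor as fragmentation and rising form factor as elongation. Its weakness appears in cells whose mitochondria begin as round dots, where fission buds can push the score upward and size must be measured separately. Your vehicle cells begin with threadlike networks, so that weakness does not affect this comparison. Use the standard reading.

1. Segment every group by the same procedure, with the labels hidden. Check that the outlines follow faint threads without breaking them.
2. Confirm that the software calculates perimeter²/(4π × area), since some packages report the reciprocal.
3. Obtain a mean for each cell, then for each condition within each culture. Your sample size is five.
4. Compare peroxide with vehicle, and pretreatment plus peroxide with peroxide alone, keeping cultures matched.

A drop with peroxide, alongside visibly shorter pieces, supports fragmentation. Scores closer to vehicle after pretreatment, with threads preserved, support protection. Show representative images beside the differences and their confidence intervals. You do not need electron microscopy to answer this question.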